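Dear colleague,

Seeing little sequence from a positive blood culture, a hasty reader might blame a shortage of microbes. Yet culture has already enriched them. If human cells were removed first, the trouble may be an impure extract disabling the sequencer's nanopores, probably through contaminants carried over from preparation.

A negative PCR from a sheep's nasal swab can deceive in a similar way. The mycoplasma may be there, but something in the extract, possibly background DNA, blocks amplification, and tenfold dilution can reveal it. In each case the target arrives with something that spoils its detection.

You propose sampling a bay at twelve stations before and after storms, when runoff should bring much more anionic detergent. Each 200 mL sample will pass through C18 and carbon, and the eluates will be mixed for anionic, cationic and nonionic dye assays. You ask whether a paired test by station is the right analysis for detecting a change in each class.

Mixing gives your cationics just such a companion. Anionics suppress their colour reaction, as the swab extract suppresses PCR, and storms will change the strength of that suppression. A paired test could thus find a convincing fall in cationics where none occurred. You also need to know that cationics inflate nonionic readings, so that comparison is unsafe too. Don't borrow the shepherd's veterinarian's remedy, since dilution preserves the ratio of anionics to cationics.

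Pairing is fine once the measurements are sound. Keep the C18 eluate, which holds most recovered anionics, away from the carbon eluate, which holds most recovered cationics. Dry them separately, redissolve each in 4 mL of water, and run all three assays on both. Spike replicates with cationic standard, especially after storms, to check for remaining masking. Then add the two amounts for each class, divide by the sample volume, and put those totals into your paired test.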